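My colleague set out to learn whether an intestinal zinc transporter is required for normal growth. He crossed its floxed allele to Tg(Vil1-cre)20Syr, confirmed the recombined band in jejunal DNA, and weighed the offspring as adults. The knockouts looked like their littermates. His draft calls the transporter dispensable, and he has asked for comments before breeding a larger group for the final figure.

The draft's conclusion needs evidence that the transporter is gone from the whole epithelium. His band shows only that some cells recombined. Any crypts that were missed will keep making normal absorptive cells, which might take up all the zinc the mouse needs. More animals would not solve that problem.

His driver makes this a real concern. Paired with floxed Lsd1, it tends to miss somewhere between a tenth and two-fifths of the epithelium, and the animals seem fine. Complete removal with JAX 021504 produces poor weight gain and diarrhea. Compensation is only the likely explanation, drawn from a single gene, and results elsewhere are mixed, so he must examine his own allele.

I would pause the expansion and stain for the transporter in Swiss rolls of duodenum, jejunum, ileum and colon from several knockouts. Stroma is the positive control if it expresses the protein. Otherwise, he should stain control gut alongside. For each mouse and segment, he should calculate escape as positive crypts divided by all crypts scored, scoring villi too if that is where the protein normally appears. Only values near zero justify continuing, as nobody has established a harmless amount.

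If patches keep appearing, he should obtain JAX 021504, cross it to fl/fl, and backcross Cre-positive fl/+ pups to fl/fl. One pup in four will be a knockout, and one in four a Cre-negative fl/fl control. This cross must pass the same staining test. He should then weigh from two weeks of age, to cover the move to solid food, and recount escape at the end.

Villin-CreERT2 offers an adult cross-check, using five daily gavages of 2 mg of tamoxifen in both genotypes. It needs its own validation and at least four weeks for old Paneth cells to clear, and it cannot stand in for lifelong loss.

If his present mice prove mosaic, they show only that partial loss is tolerated.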